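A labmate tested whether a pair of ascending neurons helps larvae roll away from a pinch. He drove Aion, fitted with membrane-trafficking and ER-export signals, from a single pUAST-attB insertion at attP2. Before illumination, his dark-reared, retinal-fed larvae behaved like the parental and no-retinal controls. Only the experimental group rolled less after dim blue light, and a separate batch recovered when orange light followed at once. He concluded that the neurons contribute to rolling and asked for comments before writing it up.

The backbone is pUAST-attB, which carries only five UAS repeats. That matters with a trafficking-enhanced opsin, because efficient surface delivery combined with heavy expression, as from 20×UAS, can impair behaviour before the light is ever switched on. In that case, even convincing inhibition would be measured against an abnormal starting point.

He has not made that combination. His expression level is the modest one suited to this construct, and the unilluminated controls confirm that his driver tolerates it. There is no reason to rebuild the line or search for a weaker driver.

His reading stands, and he can analyse the data as usual. He should report the proportion rolling in each group with confidence intervals, compare the light effect with that in the controls, and show the reset group alongside. He should also state the delay between illumination and testing, since the channels close gradually. Residual rolling is expected with this silencer and does not call for stronger expression. He can write that acute, reversible inhibition of these neurons reduces the response.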